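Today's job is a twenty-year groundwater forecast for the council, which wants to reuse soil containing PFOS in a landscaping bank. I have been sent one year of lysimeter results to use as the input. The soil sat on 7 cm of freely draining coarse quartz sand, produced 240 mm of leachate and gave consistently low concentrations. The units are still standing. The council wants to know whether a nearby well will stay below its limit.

My forecast will inherit any error in that input. Drained sand holds PFOS at air-water interfaces, costing roughly 65 mm of drainage per centimetre. Seven centimetres could need 455 mm, and only 240 mm passed, so I could wrongly declare the well safe. Since that figure may be off severalfold, I need measurements. I will have the sand extracted with its pore water, and base the input on sand plus leachate mass. I will also request an unsaturated PFOS and tracer test on matching clean sand. Any repeat should omit the bed.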